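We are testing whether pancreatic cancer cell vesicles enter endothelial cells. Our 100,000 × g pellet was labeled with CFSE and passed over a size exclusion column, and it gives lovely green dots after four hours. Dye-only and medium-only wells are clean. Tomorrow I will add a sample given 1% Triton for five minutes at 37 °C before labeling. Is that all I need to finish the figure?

Green dots arise when labeled protein travels in particles large enough to elute early, whether those are vesicles or aggregates. Your Triton sample could therefore stay near full brightness, despite the clean blanks. Evidence for this is limited, so test your own eluates with particle counts, fluorescence, and electron microscopy, with and without treatment. If bilayers survive, try more detergent for longer. If fluorescent particles lack bilayers, try a density gradient. Call the sample a blank only once the labeled particles are gone. Persistent dots neither establish nor disprove vesicle uptake.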